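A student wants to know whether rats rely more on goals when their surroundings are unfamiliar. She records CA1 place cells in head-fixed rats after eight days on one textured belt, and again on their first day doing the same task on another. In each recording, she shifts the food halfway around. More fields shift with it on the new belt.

1. Most people would first subtract the two results and credit novelty. What does that miss?

Order changed too. In mice, a second environment can stay mostly goal-referenced despite equal practice.

2. What should she add?

She should match lap counts across belts, shift the food again, and compare with her original baseline. Recovery suggests novelty, and persistence suggests history.

3. Can she assume persistence in rats?

No, she must test it. The evidence is slim and comes from mouse tactile belts. Laboratories disagree for unexplained reasons, and spatial coding can survive in virtual reality.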